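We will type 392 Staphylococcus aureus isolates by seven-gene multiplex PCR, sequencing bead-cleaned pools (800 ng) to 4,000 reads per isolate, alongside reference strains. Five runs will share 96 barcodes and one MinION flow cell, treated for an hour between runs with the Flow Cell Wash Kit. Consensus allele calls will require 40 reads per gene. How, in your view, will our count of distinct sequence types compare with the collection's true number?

I'll start with depth: 4,000 reads across seven genes gives roughly 570 per gene. An amplicon would have to fall about fourteenfold below that average to miss the 40-read threshold. Multiplex imbalance might do that occasionally, but it would leave a visibly incomplete profile to repeat.

Reusing barcodes gives me more pause, because leftover DNA would be assigned to the next isolate, and one swapped allele could create a false sequence type. But an hour's nuclease wash should leave carryover of roughly 0.1%. Even allowing 1%, I get about six old reads against 570 new ones per gene. To overturn a consensus, old reads would need to approach half the total, and six falls well short even at a locus with only 40. If a gene failed to amplify altogether, those residual reads would not reach the calling threshold.

I also wonder about nanopore errors, since one wrong base defines a different allele. Random errors largely vanish in a consensus this deep, and PCR removes the native methylation that can cause systematic miscalls. An occasional homopolymer error could persist, but it would usually stand out as a frameshift in a housekeeping gene, and the reference strains provide a check on recurring errors.

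I therefore expect your count to equal the true number of sequence types, or come very close, with no appreciable inflation from reusing the flow cell. I'd repeat incomplete profiles and confirm any apparently novel allele before counting it as a new type.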